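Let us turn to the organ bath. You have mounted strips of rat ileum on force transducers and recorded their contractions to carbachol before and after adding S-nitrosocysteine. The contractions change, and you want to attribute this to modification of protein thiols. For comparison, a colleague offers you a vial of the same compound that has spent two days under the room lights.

Test that vial as a treatment in its own right before calling it a control. Run it beside untreated and pH-matched vehicle strips, using several agonists. If every response falls, suspect nonspecific interference and reject it. A donor's disappearance does not make the solution harmless, and aged S-nitrosocysteine can almost silence receptor activation of G proteins in brain sections. We cannot assume the same for gut, which is why you check. Your evidence for thiol modification should come from reproducing the effect with several fresh S-nitrosothiols and reversing it with a reducing thiol.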